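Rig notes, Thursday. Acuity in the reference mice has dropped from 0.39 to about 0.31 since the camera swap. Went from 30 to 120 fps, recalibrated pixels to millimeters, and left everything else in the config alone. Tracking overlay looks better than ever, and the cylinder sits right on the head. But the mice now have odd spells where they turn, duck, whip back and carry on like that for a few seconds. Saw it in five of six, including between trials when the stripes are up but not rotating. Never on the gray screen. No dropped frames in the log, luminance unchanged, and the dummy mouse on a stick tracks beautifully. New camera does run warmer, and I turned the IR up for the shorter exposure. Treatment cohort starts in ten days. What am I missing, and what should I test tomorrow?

My best bet is a feedback loop: a head movement recenters the cylinder, the stripes expand on one side as if looming, and the mouse reacts again. If smoothing is counted in frames, 120 fps cut it to a quarter of the time. Gray gives nothing to react to, and the dummy can't react.

Tomorrow I'll interleave three conditions with stationary stripes: current settings, cylinder frozen, and recentering smoothing window quadrupled. If the last two stop the spells, I'll rescale every frame-based setting and check that acuity returns to 0.39, scoring from head angles that bypass this smoothing. The cylinder should trail the head slightly.

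If only freezing helps, I'll lengthen the window gradually with live mice, check the calibration against a ruler and look for stripe jitter with the dummy clamped still. If neither helps, I'll try the old IR level and check platform temperature.

My fallback is 30 fps, revalidated on the reference mice before the cohort starts.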